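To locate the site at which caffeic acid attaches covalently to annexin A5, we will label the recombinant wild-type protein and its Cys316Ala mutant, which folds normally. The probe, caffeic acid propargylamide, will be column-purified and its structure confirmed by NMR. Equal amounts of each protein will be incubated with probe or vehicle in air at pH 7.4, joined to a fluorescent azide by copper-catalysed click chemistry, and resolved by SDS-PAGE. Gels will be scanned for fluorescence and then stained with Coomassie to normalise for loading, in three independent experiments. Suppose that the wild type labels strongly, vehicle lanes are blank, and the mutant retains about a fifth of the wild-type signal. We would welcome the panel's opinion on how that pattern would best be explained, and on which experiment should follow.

The pattern is best explained by Cys316 being the main attachment site, with minor labelling elsewhere. The next experiment should be LC-MS/MS mapping of the adducts.

In air at pH 7.4, the catechol slowly oxidises to an ortho-quinone, which reacts readily with thiols. Losing about four fifths of the signal in a normally folded mutant, after correction for loading, fits that chemistry. The remainder probably reflects slower addition to lysine, histidine or the amino terminus. Blank vehicle lanes show that the signal requires the probe.

Might the propargylamide attach somewhere that caffeic acid would not? It removes a negative charge and could alter affinity or labelling rate, but it retains the catechol and conjugated side chain responsible for the reaction. It is therefore unlikely to change the preference for an available thiol.

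Digest wild-type protein treated with probe or with caffeic acid itself, and seek fragment ions placing the adduct on Cys316, at about +178 Da for caffeic acid. Analysing the labelled mutant alongside should help identify the secondary sites.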